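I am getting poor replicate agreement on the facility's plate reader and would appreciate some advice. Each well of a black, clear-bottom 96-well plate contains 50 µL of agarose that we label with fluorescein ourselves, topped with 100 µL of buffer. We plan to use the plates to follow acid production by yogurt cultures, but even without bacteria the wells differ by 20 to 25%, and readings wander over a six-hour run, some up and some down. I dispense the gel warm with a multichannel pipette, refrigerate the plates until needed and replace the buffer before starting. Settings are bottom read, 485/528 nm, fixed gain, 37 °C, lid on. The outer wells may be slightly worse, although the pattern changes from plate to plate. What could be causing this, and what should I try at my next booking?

The likeliest cause of the spread is uneven dispensing as agarose cools in the tips. The drift probably has separate causes. In order, I would address these:

- Gel volume and shape may vary. Keep well-mixed agarose at about 60 °C, reverse pipette with warm tips into a warm plate, and check for bubbles.
- Cold plates drift and release bubbles as they warm, and fluorescein responds to small pH shifts. Equilibrate for an hour at 37 °C with fresh, warm, degassed running buffer.
- Unbound dye may leach out even after days of aqueous washing, and blank washes do not exclude it. Bleach a spot in the gel on a confocal: recovery over about ten minutes indicates free dye. If it recovers, dissolve the dried agarose in DMSO (20 mL per 150 mg), precipitate with acetone and soak overnight in 200 mL acetone. Rinse, dry, recast and check that a bleached spot stays dark.
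- Outer wells evaporate faster. Use an optical seal and fill the perimeter with water.

At your next booking, run gel wells alongside fluorescein solution and blanks, all in phosphate buffer at pH 7.4, using multipoint reads if available. Reread with the plate rotated 180 degrees: a pattern that stays with the reader's coordinates implicates the instrument. If only the gels drift, read their supernatant in empty wells to check for leaching. If the solutions drift too, suspect temperature or evaporation.

Divide each well by its equilibrated baseline, or add a gel-bound rhodamine reference if scatter persists. Neither corrects for leaching. Before adding cultures, calibrate against pH in your medium. Fluorescein loses sensitivity below about pH 5, so Oregon Green would follow late acidification better.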